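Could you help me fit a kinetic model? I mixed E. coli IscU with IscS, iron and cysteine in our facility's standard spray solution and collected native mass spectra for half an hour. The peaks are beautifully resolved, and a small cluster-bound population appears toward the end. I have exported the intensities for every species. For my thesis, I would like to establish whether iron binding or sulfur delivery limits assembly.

These intensities come from a reaction running in the spray solution itself, so every fitted constant inherits that solution's effects. The facility standard is probably ammonium acetate, which inhibits IscS. Your model could therefore identify sulfur delivery as limiting simply because the buffer made it so. If it was acetate, collect new data before fitting.

Transfer IscS and zinc-depleted IscU into deoxygenated 200 mM ammonium formate, pH 8.0, under less than 2 ppm oxygen. Use 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, with 0.2 µM IscS added last.

Formate slows assembly too, so first record anaerobic 456 nm traces in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Their initial slope ratio estimates how much activity you retain.

Then spray a fresh mixture for 25–30 minutes, including the dead time in your time axis. Fit cluster-bound signal over total IscU signal once it agrees with the optical progress curve. Any limiting step you identify applies to formate and may differ in cells.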